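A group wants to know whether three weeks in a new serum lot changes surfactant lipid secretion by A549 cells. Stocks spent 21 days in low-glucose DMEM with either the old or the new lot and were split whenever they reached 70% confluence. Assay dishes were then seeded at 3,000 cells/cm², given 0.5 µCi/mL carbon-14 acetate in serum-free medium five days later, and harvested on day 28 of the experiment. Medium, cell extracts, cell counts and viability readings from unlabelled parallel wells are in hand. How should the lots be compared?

Use the day 28 harvest as planned, and compare the lots by secreted lipid counts per unit cell protein.

The calculation follows from the path of the label. Cells build acetate into lipids and release some into the medium. If a dish contains P milligrams of cell protein, and each milligram releases S counts during labelling, the medium receives S × P counts. Spread through V millilitres, these give a concentration C = S × P ÷ V. Rearranging gives S = C × V ÷ P.

Reading S as healthy secretion requires cells that are still metabolically active. That fails when A549 monolayers sit unpassaged for weeks. Output peaks around day 7, phosphatidylglycerol synthesis nearly vanishes by day 25, and dying cells can shed labelled membrane, even while stored lipid and SP-A suggest maturity. These stocks, however, were split at 70% confluence throughout. The assay dishes were seeded on day 21, so they were only 28 − 21 = 7 days old at harvest. Prolonged time in a crowded dish never occurred, and the ordinary analysis applies.

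1. Extract the medium lipids and count them, so that unused acetate does not contribute to C.
2. Measure cell protein and calculate S for every dish.
3. Repeat the calculation with cell number as the denominator, in case the serum changes protein content per cell.
4. Separate cellular lipids by thin-layer chromatography. Report total incorporation with each lipid's percentage, since a share can grow while its counts fall.
5. Review the viability readings as usual, to confirm that neither lot increased cell death.
6. Divide mean S for the new lot by mean S for the old, with a confidence interval based on independent cultures.

This ratio estimates the serum's effect on labelled lipid output per unit biomass over 48 hours.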